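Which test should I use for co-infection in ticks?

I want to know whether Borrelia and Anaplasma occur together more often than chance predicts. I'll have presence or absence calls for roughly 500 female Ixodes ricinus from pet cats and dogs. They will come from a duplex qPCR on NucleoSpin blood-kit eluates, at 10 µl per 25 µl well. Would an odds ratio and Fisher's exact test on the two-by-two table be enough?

Those will do once the table is right, but your absences need work first. At that input, these eluates can suppress detection completely, whether the tick was flat or fed. Losing both signals turns a co-infected tick into a double negative, and losing one turns it into a single infection. Either can distort the odds ratio, and no choice of test repairs that.

Results aren't consistent across labs, so examine your own eluates. Choose about 20 negatives spanning cats, dogs and feeding stages. Put both targets into the master mix at modest levels that amplify dependably, and run 10 µl and 2 µl of each eluate alongside a spike-only control. Count failures and Cq delays for each target, because a good Borrelia curve doesn't prove that Anaplasma could amplify.

If you see no inhibition, analyse the original calls and keep up spot checks. If it survives at 2 µl, try diluting further or re-purifying, and repeat the spike. If 2 µl clears it, retest all double negatives and all single positives at 2 µl. Keep the original positives, add the new ones, and run Fisher's test on that table.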